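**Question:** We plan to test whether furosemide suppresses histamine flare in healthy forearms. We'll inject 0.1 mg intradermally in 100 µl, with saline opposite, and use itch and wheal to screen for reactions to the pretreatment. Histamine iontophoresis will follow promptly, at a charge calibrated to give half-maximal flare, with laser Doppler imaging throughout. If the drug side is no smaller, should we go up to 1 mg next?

**Best answer:** Most people would worry about a challenge so strong that it swamps inhibition, but yours is only half-maximal.

I'd look at your screen, which clears a treatment using signs other than the one you will measure. Whenever a sign needs extra steps to appear, real activity that stops short of them gets scored as nothing. In mouse hunger neurons, for example, an engineered Gs-coupled receptor can drive days of feeding without detectably raising the standard activation marker, c-fos. Nobody knows why.

Your markers need conscious sensation or fluid leakage, and vasodilation needs neither. Weak nociceptor activation might go unfelt, or the solution might act on vessels directly. Any flare from the drug would then be counted as histamine's, hiding inhibition or even imitating sensitisation. A higher dose could make that worse.

So your next experiment should leave histamine out. Expect about 3 cm² of flare from 100 µl of saline. Without causing itch or wheal, 0.1 mg of furosemide can add about 1.5 cm², and 1 mg can add 3–4 cm². Other labs' findings are mixed, so test both doses against paired saline yourself, scanning about 25 cm² before injection and every minute for ten minutes. Then return to histamine, and compare the drug-minus-saline difference with and without the challenge at matching times.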